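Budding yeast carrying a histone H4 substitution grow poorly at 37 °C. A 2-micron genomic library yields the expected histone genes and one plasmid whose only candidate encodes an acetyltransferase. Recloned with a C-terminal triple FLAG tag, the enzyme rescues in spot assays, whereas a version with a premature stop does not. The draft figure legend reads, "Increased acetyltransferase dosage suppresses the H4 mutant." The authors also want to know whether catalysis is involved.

**What must be checked before that legend stands?** The authors must show rescue by the untagged, full-length enzyme. A library junction inside the gene would attach vector-derived residues, and FLAG can imitate their effect. The premature stop removes the protein under either explanation. They should read both junctions, translate any fusion, and clone the native gene from promoter through 3′ UTR into the same vector. All constructs, including empty vector, then go on shared plates at 37 °C.

**Suppose they find a fusion and the native gene fails. Is the hit worthless?** No, it may be an informative mutant allele. They should reconstruct that fusion and compare it with the FLAG version, holding promoter and 3′ UTR constant. If both work, the legend should say that C-terminally altered forms suppress. Spot assays cannot explain why.

**Where should a catalytic mutation go?** It belongs in the original plasmid and in a subclone that suppresses, because a construct that never rescued has nothing to lose. Lost growth with unchanged protein abundance shows that catalysis is also needed.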